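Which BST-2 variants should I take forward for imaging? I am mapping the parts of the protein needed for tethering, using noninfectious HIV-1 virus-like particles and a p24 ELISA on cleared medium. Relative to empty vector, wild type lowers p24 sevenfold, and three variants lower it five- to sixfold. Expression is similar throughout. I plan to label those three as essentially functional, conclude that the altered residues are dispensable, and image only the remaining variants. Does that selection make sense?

Rank the variants by pelleted p24 before dropping any. Your assay adds particle antigen to free antigen, and tethering need only reduce the former. Under strong restriction, most of the remaining p24 may be non-pelletable. Readings then crowd against that background, so a variant could release several times more particles than wild type and still look nearly normal.

Your ratios are probable lower bounds. Five- to eightfold in cleared medium can represent roughly twenty- to fortyfold in pellets, and similar lower bounds do not establish similar activity. Results from different groups are mixed, however, so check your panel directly instead of multiplying everything by a constant.

1. Collect cleared medium for vector, wild type and each variant, keeping an input aliquot of each. Spin equal volumes at 23,000 g for three hours, or ultracentrifuge through 20% sucrose for less soluble contamination.
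2. Measure p24 in every input, pellet and post-spin supernatant. Convert to amounts and make sure the fractions sum to the input. Losing a small pellet would make a weak variant look strong.
3. Work out f = pellet p24 / input p24 for every construct.
4. Calculate restriction as vector pellet divided by construct pellet, which equals your medium ratio × f(vector) / f(construct). Account for cellular Gag, then compare each variant with wild type.
5. Immunoblot a dilution series of the vector pellet and find the dilution matching each restricted capsid band. Inspect Gag processing as well, because many kits underdetect the uncleaved precursor.

If f is similar throughout, your original ranking is adequate. Otherwise, use the pellet ranking, which tracks particle number as long as Gag per particle is comparable. Any variant that lets through clearly more pelletable p24 than wild type belongs in your imaging set, and its altered residues should not be called dispensable.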